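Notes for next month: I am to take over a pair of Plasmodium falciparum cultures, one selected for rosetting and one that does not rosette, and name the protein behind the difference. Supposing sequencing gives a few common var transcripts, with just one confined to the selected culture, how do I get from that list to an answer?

Every abundant, enriched variant needs a functional test, including those faintly transcribed in the non-rosetting culture. One of those can be the adhesin even when antibodies to the exclusive variant stain almost all mature infected cells. The evidence comes from a single cultured line, and exclusive variants do bind in others, so I cannot presume either outcome. I will measure each NTS-DBLα's binding to uninfected erythrocytes and compare their antibodies for rosette disruption. Binders stay even without blocking, and a variant failing both tests goes if a rival passes.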